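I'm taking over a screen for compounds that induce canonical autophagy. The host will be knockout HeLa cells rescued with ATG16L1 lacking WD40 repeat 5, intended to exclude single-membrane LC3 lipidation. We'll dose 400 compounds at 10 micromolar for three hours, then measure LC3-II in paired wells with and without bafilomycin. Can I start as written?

The familiar worry is mistaking blocked degradation for induction, but the paired wells address that.

I'm less comfortable with switching off one function by removing a slice of a fold. The rest of that fold stays attached and can impair unrelated functions. I remember that a short hydrophobic leftover on a receptor can spoil its display on yeast, probably through aggregation, and that further trimming helps. My leftover would be six repeats unable to complete their propeller. Real inducers could all score negative, and bafilomycin can't preserve LC3-II that was never made.

The host needs changing. A single-repeat deletion can abolish canonical lipidation and even stop FIP200 binding to its retained site. Deleting the whole domain is gentler, but can depress basal turnover and delay induction beyond my three-hour reading. I'll use K490A, which impairs single-membrane lipidation while sparing the Torin1 response. Published results are mixed, so before screening I'll compare it with both deletions, knockout and full-length cells, matching construct expression and measuring Torin1-induced flux at 0, 1, 3, 6, 12 and 24 hours.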